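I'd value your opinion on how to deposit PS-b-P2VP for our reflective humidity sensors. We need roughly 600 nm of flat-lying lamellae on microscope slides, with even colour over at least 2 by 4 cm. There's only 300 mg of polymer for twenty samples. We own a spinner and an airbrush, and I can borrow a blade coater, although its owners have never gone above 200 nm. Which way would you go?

I'd borrow the blade coater. Reaching 600 nm mainly takes a stronger solution, and each slide uses about 3 mg of your 15 mg allowance.

Start with 5 wt% in PGMEA, 50 µL per slide, a 100 to 150 µm gap and 10 mm/s, going faster for thicker films. Make just 1 mL for calibration. Coat 6 cm in one pass so the uneven ends miss your sensing area, and dry level under a loose cover. Then anneal in chloroform vapour for several hours to lay the lamellae flat, venting slowly. Compare colours at the same humidity.

If bands persist, try spinning 150 µL of 7 to 8 wt%, although that leaves little polymer for trials. The airbrush is better kept for curved surfaces, as even colour is difficult by spraying.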